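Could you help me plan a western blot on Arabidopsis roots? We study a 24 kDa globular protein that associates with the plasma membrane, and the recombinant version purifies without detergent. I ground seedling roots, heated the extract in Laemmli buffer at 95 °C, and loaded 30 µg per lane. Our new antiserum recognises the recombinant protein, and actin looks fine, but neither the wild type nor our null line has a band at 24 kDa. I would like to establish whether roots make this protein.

Concluding that roots lack the protein could turn a preparation artefact into a biological claim. Boiling in SDS sample buffer can erase the signal of a membrane-associated protein, even a small, globular one that purifies without detergent. Actin may tolerate heat that your target does not, and a recombinant standard need not behave like a trace of protein in an extract. Your most useful next experiment is to run the same extract with and without heating.

1. Grind fresh wild-type and null roots, then sonicate on ice with protease inhibitors. You cannot count on heat to finish the lysis or inactivate proteases this time.
2. Add reducing Laemmli buffer and divide each extract into matching aliquots.
3. Keep one at room temperature for 10–15 minutes and heat another at 95 °C for 5 minutes. If you have spare lanes, hold a third at 37 °C for 10 minutes. These are conventional starting conditions.
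4. Promptly load 30 µg of each on one gel, beside recombinant protein given the same treatments.
5. Look for a band present in the wild type and absent from the null line. Trust this test over apparent size, since unheated proteins can migrate unusually.
6. Adopt whichever treatment gives the strongest specific band. If it appears only without heating, your first blot was a false negative. If boiling does equally well, carry on boiling.

Should all the root lanes stay blank, blot an unboiled membrane fraction, and spike known amounts of recombinant protein into unboiled extract to find your detection limit. Report a continued blank as "not detected in roots" and give that limit.

The evidence for heat loss in proteins of this kind is narrow, and aggregation is only a plausible explanation. Your plant protein may be unaffected, so let the paired lanes decide.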